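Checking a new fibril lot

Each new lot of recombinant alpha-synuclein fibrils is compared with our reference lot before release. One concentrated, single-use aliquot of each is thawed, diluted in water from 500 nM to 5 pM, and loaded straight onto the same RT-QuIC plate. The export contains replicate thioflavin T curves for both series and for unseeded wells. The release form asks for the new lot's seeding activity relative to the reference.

1. Fit the ordinary reference curve, lag = a − b × log10(concentration), over its straight range. Score lags blind as the last reading before fluorescence leaves baseline, so that both lots are judged alike.
2. Use that curve without a handling correction. Trouble arises when fibrils are frozen after dilution in water, which can shorten lags, particularly in weak dilutions and after repeated thaws. These dilutions went directly onto the plate. Cerebrospinal fluid, which can speed or slow seeding and calls for spiking several donors' samples, is not involved either.
3. Confirm that the unseeded wells stayed flat, because spontaneous aggregation would make long lags unreliable.
4. Check that the two series are roughly parallel, because a single activity ratio assumes a shared slope.
5. Subtract the reference lag from the new lot's lag at each concentration in the fitted range, and average these differences to obtain Δt. Report relative activity as 10^(−Δt/b), with the replicate spread. Since diluent and handling match, an earlier rise can be read as a more active lot.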